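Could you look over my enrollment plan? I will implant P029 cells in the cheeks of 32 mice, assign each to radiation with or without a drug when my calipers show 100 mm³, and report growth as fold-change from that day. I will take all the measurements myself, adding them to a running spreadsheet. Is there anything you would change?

Take your fold-change baselines from CT, and test that threshold before using it. When one person follows irradiated P029 cheek tumors with earlier values in view, 100 mm³ often means almost no tumor on CT, and calipers register only about 60% of CT volume changes. Your lab may differ, so shuffle vehicle-injected mice among implanted ones at enrollment stage. Have a colleague, blind to implantation and previous numbers, measure everyone twice, reshuffling between rounds and recording zero when nothing is palpable. Enroll by blinded calipers only if the groups separate reproducibly.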